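A formulator would naturally assume that a drug milled with a carrier is fine if thermal, diffraction and infrared tests all suggest a complex. Yet much of a fragile drug can be lost, probably to heat and shear. None of those tests measures intact drug, so their agreement leaves the same gap three times.

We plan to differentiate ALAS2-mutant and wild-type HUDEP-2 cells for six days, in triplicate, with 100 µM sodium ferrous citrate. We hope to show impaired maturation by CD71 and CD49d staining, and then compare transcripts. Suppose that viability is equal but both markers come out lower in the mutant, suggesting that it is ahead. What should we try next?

Again, the verdict rests on tests that one fault could fool, and repetition would only reproduce it.

| Part | Powder | Culture |
|---|---|---|
| Disturbance | Milling | Heme deficiency with iron loading |
| Agreeing signs | Three physical signatures | Two lowered markers |
| Tempting verdict | Full dose present | Mutant more mature |
| Separate test | Drug assay | Morphology |

In these mutants, CD71 and CD49d can both fall while maturation lags. Iron overload is a possible, unproven reason. Before abandoning the hypothesis:

- Score May-Grünwald-Giemsa cytospins blind, letting nuclear condensation and cell size decide the direction.
- Bypass ALAS2 with 1 mM 5-aminolevulinic acid during differentiation, looking for more heme, more mature forms and fewer ring sideroblasts.
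- For transcripts, replace marker sorting with earlier wild type, around day 4.5, confirmed to look no more mature than the mutant.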